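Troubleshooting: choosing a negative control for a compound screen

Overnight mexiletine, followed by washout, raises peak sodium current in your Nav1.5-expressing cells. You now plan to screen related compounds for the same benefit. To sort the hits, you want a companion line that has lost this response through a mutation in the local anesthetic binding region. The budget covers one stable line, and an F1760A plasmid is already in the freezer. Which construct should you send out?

Choose Y1767A. Although F1760 dominates acute block, F1760A still gains current after prolonged mexiletine exposure, so your negative control would respond. Y1767A loses that gain.

Before commissioning the line, transiently express wild type and Y1767A. Give each 100 µM mexiletine or vehicle for 24 hours, wash, and divide treated by vehicle peak current density. Proceed if wild type exceeds one and Y1767A is clearly lower, near one.

The mutation might also alter folding or gating, so treat binding assignments as provisional. Other compounds may use different contacts and need individual checks.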